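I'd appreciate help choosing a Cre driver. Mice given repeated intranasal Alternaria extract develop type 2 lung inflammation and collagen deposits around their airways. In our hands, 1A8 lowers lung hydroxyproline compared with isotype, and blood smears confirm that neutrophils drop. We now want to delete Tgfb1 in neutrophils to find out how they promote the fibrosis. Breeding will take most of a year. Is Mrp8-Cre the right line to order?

Mrp8-Cre is a common choice for neutrophils, but your experiment has not yet identified the cell to target. Alternaria draws in many eosinophils, which also make TGF-β1. In this kind of inflammation they can express Ly6G and vanish along with neutrophils during 1A8 treatment. Blood neutrophil counts would miss that, so run a short cohort before committing to the cross.

First, establish whether your model has Ly6G-positive eosinophils, since this cannot be predicted reliably. Use extract-exposed lungs untouched by 1A8, with a fluorescence-minus-one sample to reveal weak staining.

Second, recognise both granulocytes independently of Ly6G. The dosing antibody covers the epitope, and excluding positive cells would throw away the eosinophils most likely to be affected. Take granular CD11b-positive, Siglec-F-positive, CD11c-low cells as eosinophils, and the other CD11b-high, Ly6C-intermediate cells as candidate neutrophils. Inspect cytospins of each.

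Third, and most important, enumerate eosinophils, neutrophils and CD4 T cells in whole lungs. Percentages shift whenever one population disappears, so use absolute numbers. The percentage lost equals 100 × (1 − number with 1A8 / number with isotype).

Fourth, if eosinophils go down, measure hydroxyproline after anti-CCR3 and after a separate matched isotype. This comparison is valid only when neutrophils are retained and eosinophils are cleared at least as well as by 1A8.

Order the line if 1A8 reduces collagen without reducing eosinophils, or if anti-CCR3 leaves collagen alone. If both antibodies protect, postpone the order and try 1A8 in an eosinophil-deficient strain. Protection there would justify a neutrophil driver. Cell numbers alone will not tell you whether eosinophils were hit directly or merely lost a recruiting signal from neutrophils. If neither antibody protects this time, neither cell looks essential at the depletion obtained, and I would turn to CD4 T cells and IL-13.

Until then, describe the fibrosis as reduced by anti-Ly6G, possibly through neutrophils, eosinophils or both.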